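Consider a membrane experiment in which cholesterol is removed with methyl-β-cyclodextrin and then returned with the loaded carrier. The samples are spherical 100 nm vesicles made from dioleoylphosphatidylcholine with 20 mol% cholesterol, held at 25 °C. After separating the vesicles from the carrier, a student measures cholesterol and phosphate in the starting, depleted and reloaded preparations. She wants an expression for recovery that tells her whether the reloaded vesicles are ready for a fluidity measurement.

A bulk assay sums cholesterol over all membrane regions. In red cells, that sum can recover while cholesterol-enriched rim domains stay absent, making live imaging necessary. These vesicles, however, contain one unsaturated phospholipid that forms a single fluid phase with this much cholesterol, and they have no rim. Composition is therefore an adequate check.

Suppose an aliquot contains n moles of lipid with cholesterol mole fraction x. The cholesterol assay gives C = nx. Each phospholipid carries one phosphorus atom, so the blank-corrected phosphate assay gives P = n(1 − x).

Dividing gives r = C/P = x/(1 − x). The amount n cancels, so losing vesicles during cleanup does not bias the result, and x = r/(1 + r).

Depletion removes r(start) − r(depleted), and reloading returns r(reloaded) − r(depleted). It follows that:

Recovery = [r(reloaded) − r(depleted)] / [r(start) − r(depleted)].

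A value above one indicates overshoot. If recovery equals one within replicate error, she can proceed to measure fluidity.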